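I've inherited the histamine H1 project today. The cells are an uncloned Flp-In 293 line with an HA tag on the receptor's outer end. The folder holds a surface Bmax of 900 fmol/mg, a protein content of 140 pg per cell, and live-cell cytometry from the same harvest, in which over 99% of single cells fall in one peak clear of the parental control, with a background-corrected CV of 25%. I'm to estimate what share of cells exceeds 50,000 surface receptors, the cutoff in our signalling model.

Most people would start by converting Bmax to an average and drawing a modest spread around it. Is there any reason I shouldn't? That goes wrong when the only grounds for a modest spread are Flp-In integration and survival in antibiotic. With some receptors, such a pool includes blank cells and very bright ones, and the average describes few of them. But I have cytometry from the very harvest used for binding, and virtually every cell sits in one tight positive peak. I'll use a single narrow distribution.

First I need the mean. Multiplying 0.602 by 900 fmol/mg and by 140 pg per cell gives M of about 75,900 receptors. Both the binding and the live stain refer to the surface, so I can pair this mean with the cytometry width.

Second come the parameters. I'll take a lognormal, which keeps every count positive. With a CV of 0.25, σ² = ln(1 + 0.25²) = 0.0606, so σ is 0.246. Then μ = ln(M) − σ²/2, which is 11.206.

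Third is the cutoff. The natural log of 50,000 is 10.820, so z = (10.820 − 11.206)/0.246, or about −1.57. The normal area above that is roughly 94%.

Fourth, I'll make the model's input file by drawing normal values with that μ and σ and exponentiating them. I should get back the mean and CV that I put in. I'll also scale the corrected cytometry intensities to average M and lay them over the draws, looking at both tails, since my cutoff sits in the lower one.

My answer will be that a little over nine cells in ten exceed the cutoff, subject to the ordinary error in the binding and protein assays. The folder contains everything needed to finish this today.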